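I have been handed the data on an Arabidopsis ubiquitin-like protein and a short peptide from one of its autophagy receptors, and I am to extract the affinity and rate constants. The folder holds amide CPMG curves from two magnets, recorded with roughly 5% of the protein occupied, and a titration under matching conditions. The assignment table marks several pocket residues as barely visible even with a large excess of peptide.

Why are those peaks still weak? The complex may be exchanging between conformations, giving it a large R2. If I force equal R2 values, the fit could underestimate occupancy and inflate Kd, perhaps tenfold, while getting |Δω| right. That size is poorly established, so I will compare both fits.

I will take Kd from the titration and fix pB = [S − √(S² − 4PL)]/(2P), where P and L are total protein and peptide and S = P + L + Kd. Then I will float both R2 values separately and calculate koff = (1 − pB)kex and kon = koff/Kd.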